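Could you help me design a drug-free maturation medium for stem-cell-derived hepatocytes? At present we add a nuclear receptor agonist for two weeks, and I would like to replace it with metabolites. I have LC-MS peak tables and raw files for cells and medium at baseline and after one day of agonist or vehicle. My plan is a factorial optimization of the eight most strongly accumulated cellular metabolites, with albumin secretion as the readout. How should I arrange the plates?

Settle the ingredients before the layout, because optimization cannot recover a molecule you left out. Your eight may be side responses, while a useful signal could be falling in cells as they release it.

1. Find a related agonist that engages the receptor in your cells but does not mature them. One that never reaches the receptor would mislead you.
2. Before buying supplements, run a targeted day-one follow-up on cells and medium with baseline, vehicle and both agonists. Cover increases and decreases, omitting medium ingredients and changes shared with vehicle.
3. Apply ANOVA and Tukey's test. Put first the metabolites for which your agonist differs from both controls while the inactive agonist resembles vehicle. Other differences between agonists come next, and shared responses last.
4. Integrate each candidate in the raw medium files by mass and retention time, with no threshold. Promote rises without rejecting nondetections.
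5. Test the exact leading molecules individually across doses, reading albumin and viability.

Build your factorial from those that work. Evidence for this ranking is limited, and many decreases merely reflect consumption, so let step 5 decide.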